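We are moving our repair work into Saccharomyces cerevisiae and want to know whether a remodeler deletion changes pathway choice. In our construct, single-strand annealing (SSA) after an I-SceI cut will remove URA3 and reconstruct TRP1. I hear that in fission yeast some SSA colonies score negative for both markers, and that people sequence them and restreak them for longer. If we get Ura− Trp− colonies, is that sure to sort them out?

A readable junction will identify the repair product, but longer incubation may not restore growth. The effect you describe is known in S. pombe fft3Δ with an HO reporter that loses his3+ and rebuilds LEU2. There, most or all double negatives carry the SSA product, and scoring them as end joining suggests a false switch. For your yeast and construct, that is a reason to check.

1. Enter Ura− Trp− colonies as unassigned. Take 10–20 per strain, including wild type, from the nonselective plates without favoring any colony size, and streak to single colonies.

2. Amplify and sequence TRP1 and the cut site, with the parent and a Trp+ recombinant as controls. Reconstructed TRP1 with the intervening DNA deleted means SSA. Require an end-joining junction to call end joining, and keep failed amplifications unassigned.

3. Calculate f, the fraction of tested clones with the SSA product. Provided the sample is representative, corrected SSA equals plate-scored SSA + (f × double negatives). Account for uninduced background and attach a binomial interval to f.

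4. To investigate any SSA clones that fail selection, try restreaking with and without tryptophan and waiting longer. Examine the whole marker sequence and its expression in those that remain negative.

5. Follow cutting over 0–5 hours by qPCR across the break relative to an uncut locus, extending the window to suit your induction system.

6. Follow product formation by qPCR across the rebuilt junction, normalized to each strain's 24-hour value. Read this beside the cutting curve, since normalization removes differences in the amount of cutting but leaves differences in its timing.

7. Present survival, timing and junction type separately. Neither poor survival nor late product demonstrates more end joining.

Include the sequencing in your first experiment, and rely on plates alone for the strains whose junctions match their phenotypes.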